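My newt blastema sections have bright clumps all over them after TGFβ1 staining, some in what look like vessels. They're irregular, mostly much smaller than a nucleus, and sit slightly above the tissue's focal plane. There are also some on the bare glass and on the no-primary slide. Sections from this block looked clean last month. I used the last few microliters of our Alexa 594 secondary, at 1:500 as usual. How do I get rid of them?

These are almost certainly aggregates of secondary antibody, which collect in the dregs of a tube. That explains the clumps on bare glass and the no-primary slide.

- Use a fresh aliquot, spin it at 12,000 g or more for 10 minutes at 4°C, and pipette from the top.
- Dilute to 1:500 in fresh, 0.22 µm filtered block, and keep the sections wet throughout.
- Wash three times for 10 minutes in PBS with 0.1% Tween 20.

Try one no-primary slide first. If clumps persist, replace the wash buffer and mountant, then try another secondary lot. Those in vessels are probably trapped aggregates too, since newt red cells are large and nucleated.

Washing rarely rescues affected slides, so I'd stain spare sections.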